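A component supplied far beyond its natural level can hide distinctions that normally matter. Two things I've been reading fit this pattern.

In Dictyostelium amoebae, an overproduced tagged protein can appear fixed at the centrosome, although at native levels it only passes through. The images are clear, but they describe an overloaded cell and give the wrong timing.

In forebrain organoids, prolonged synthesis of the messenger cAMP corrects cell fate whether it occurs in cilia or cytosol. Sustained output possibly swamps the boundary, so I couldn't infer that location is normally irrelevant.

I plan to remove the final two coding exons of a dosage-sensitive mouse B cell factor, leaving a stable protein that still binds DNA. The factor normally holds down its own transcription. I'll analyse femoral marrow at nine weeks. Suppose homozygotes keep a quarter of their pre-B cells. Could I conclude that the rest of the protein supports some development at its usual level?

Those surviving cells could be my equivalent of the permanent centrosome signal: real, but dependent on excess. I can borrow only the pattern. The relevant fact here is that such truncations can boost protein two- to threefold, probably by interrupting negative feedback. A striking loss wouldn't exclude compensation, and at normal dosage the remaining cells might disappear. So I couldn't draw that conclusion.

Working at the native locus is no protection this time. I'll set up deletion-over-null breeding with my first crosses, and measure protein in stage-matched cells with an antibody to the retained portion. I'll count pre-B cells in both mutants, check that null heterozygotes are nearly normal, and rest my claim on whichever mutant best matches wild-type abundance.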